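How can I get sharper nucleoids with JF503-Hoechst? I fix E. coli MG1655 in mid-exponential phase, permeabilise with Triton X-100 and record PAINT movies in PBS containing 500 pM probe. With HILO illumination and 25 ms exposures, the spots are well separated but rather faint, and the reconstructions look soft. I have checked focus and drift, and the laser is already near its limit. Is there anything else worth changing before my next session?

Best answer: Replace the PBS with fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after the MEA goes in. You need no oxygen scavenger.

PBS seems sufficient because binding provides the blinking, and people avoid thiols because they push many dyes into dark states. Yet rhodamine–Hoechst probes emit more photons per frame in this mixture, while their binding events last about as long. With JF503-Hoechst, expect localisation error to fall by roughly a third, which is like doubling your signal.

To check, image the same cells in both buffers with identical probe concentration and settings, washing at least three times in between. Compare photons per frame and nearest-neighbour (NeNA) precision before merging consecutive localisations. Confirm that events have not shortened and that the localisation rate is steady, then merge for your final image.

Use the whole recipe, since nobody should assume that MEA alone causes the gain. If you later add PAmCherry, which reducing buffers can impair, use thiol-free 150 mM Tris at pH 8.0.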